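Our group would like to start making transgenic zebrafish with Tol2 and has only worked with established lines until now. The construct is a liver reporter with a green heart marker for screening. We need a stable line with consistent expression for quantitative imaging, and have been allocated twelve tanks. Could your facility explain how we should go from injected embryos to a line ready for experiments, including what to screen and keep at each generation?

We recommend identifying several founders, then outcrossing to obtain a single-insertion line. Allow nine to twelve months, with experiments starting at F2 or, preferably, F3.

- For F0, inject about 1 nl containing 25 pg each of plasmid and transposase mRNA at the one-cell stage. Screen at 2 to 3 days and raise 60 to 80 healthy larvae with green hearts in four tanks.
- At about three months, outcross adults individually and screen around 100 embryos each, since transmission may be only a few percent. Check liver expression at 4 to 5 days.
- For F1, raise 20 to 25 positives from each of three or four founders, one tank per family, then retire the F0s. Siblings can carry different insertions.
- Outcross individual F1 adults and look for 50% positive offspring with uniform liver signal. Around 75% suggests two unlinked insertions. Raise F2s from two or three independent lines, two tanks each.
- Confirm 50% transmission and stable intensity in F3, then keep the best line and a backup, and freeze sperm.

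Choose on liver pattern and low variation between siblings, because a bright heart guarantees neither. If expression stays variable, outcross again or switch founder.

For imaging, use heterozygotes from outcrosses, keeping the carrier parent's sex constant, so that copy number and maternal contribution match. Check that your animal approval covers new lines before injecting.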